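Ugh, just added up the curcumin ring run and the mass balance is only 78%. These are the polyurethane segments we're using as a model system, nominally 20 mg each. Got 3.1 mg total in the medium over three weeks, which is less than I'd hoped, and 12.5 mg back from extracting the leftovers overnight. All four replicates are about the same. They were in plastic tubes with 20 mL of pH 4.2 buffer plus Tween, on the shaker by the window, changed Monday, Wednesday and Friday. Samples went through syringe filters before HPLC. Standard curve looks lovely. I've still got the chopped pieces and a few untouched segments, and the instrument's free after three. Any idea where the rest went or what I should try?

My best bet is that much of the missing 4.4 mg is still in the polyurethane, with some released curcumin also lost to daylight. A good standard curve wouldn't reveal either. I'd check these in order:

- One overnight extraction may be incomplete. Put the chopped pieces in 10 to 20 mL of fresh acetone now, in the dark, and inject a diluted aliquot after three. Repeat until extracts add under 1%. If your grade dissolves in THF, dissolve it and precipitate the polymer with methanol instead.
- Curcumin degrades in light, even at pH 4.2. Compare spiked medium in wrapped and unwrapped tubes on that shaker for three days.
- Filters and tubes can bind it. Today, compare spiked medium filtered and unfiltered, and add a wrapped glass tube to the light test.
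- The segments may never have held 20 mg. Extract two or three untouched ones exhaustively and use that as your starting load. If they hold about 15.6 mg, your balance closes.

Next run, use amber glass away from the window, and centrifuge instead of filtering. Change the medium daily too, since your samples averaged roughly 17 micrograms per mL and solubility may be limiting release. If that exceeds a third of the measured solubility, increase the volume or Tween.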